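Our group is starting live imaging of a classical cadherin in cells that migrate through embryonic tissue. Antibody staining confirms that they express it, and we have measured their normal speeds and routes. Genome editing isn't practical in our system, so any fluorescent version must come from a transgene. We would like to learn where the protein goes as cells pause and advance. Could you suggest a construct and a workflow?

Because your transgene adds to the native supply, make a reporter that binds neither neighboring cells nor catenins. A full-length fusion can halt migration. Disabling adhesion while preserving the tail sounds gentler, but it reproduces the layout of a dominant negative, whose tail is thought to compete for catenins. Cells may then polarize normally and go nowhere.

1. **Shorten the outside.** Remove EC2 through EC4, retaining the signal peptide, prodomain, EC1 and EC5. This is intended to prevent binding between cells while permitting weak pairing within one membrane.
2. **Exchange the tail for the fluorophore.** Retain the transmembrane segment and the handful of charged residues following it, then end with mCherry. Lateral association with the cell's own cadherin provides localization.
3. **Test the highest expressers.** Their departure, chain formation, speed and direction should match those of unlabeled cells nearby. Express an ectodomain-deleted cadherin with its tail in other embryos to prove that you can detect interference. Induce near the start of migration if possible, and retest if you adopt a constitutive promoter.
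4. **Test the association.** Look for both colocalization and co-immunoprecipitation with a full-length version bearing a different tag.
5. **Identify the surface.** Counterstain membranes so that Golgi and vesicles are not scored as surface clusters.
6. **Measure by phase.** For the front, middle and rear thirds, calculate share = regional fluorescence / whole-cell fluorescence. Keep resting and elongating frames apart, because the front's share can more than double between them.

Take the validation seriously, since experience with this design comes from a small amount of imaging in one neuronal type, and the case against keeping the tail is indirect. The signal may only approximate the endogenous distribution. This reporter cannot rescue a mutant, directly reveal tail-dependent regulation, or work in cells that lack the native cadherin.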